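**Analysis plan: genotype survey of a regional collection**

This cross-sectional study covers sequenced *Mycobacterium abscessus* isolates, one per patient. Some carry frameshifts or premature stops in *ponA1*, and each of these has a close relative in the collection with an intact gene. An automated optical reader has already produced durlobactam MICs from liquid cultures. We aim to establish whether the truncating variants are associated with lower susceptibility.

The primary outcome will be a newly measured agar dilution MIC. PonA1 loss can produce more than a sixteenfold increase on agar with no more than a doubling in liquid, so the reader's values could make an important variant look neutral.

Each carrier, its relative and the type strain will be tested together on Middlebrook 7H10 in 48-well plates, using drug-free wells and a twofold series from 1 to 128 mg/L. Wells will receive 15 µL at an OD600 of 0.05. After five days at 37 °C, we will record the lowest concentration preventing visible growth, using locally validated scoring rules. The type strain should give roughly 8 mg/L.

We will divide each carrier's MIC by its relative's and count independently repeated ratios of four or more as reduced susceptibility. This cutoff is not a clinical breakpoint. Carriers awaiting agar results will be listed as suspected resistant, whatever their liquid MIC.

Existing evidence covers one laboratory background, so we will report both formats by lineage. Other differences between relatives will limit causal conclusions.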